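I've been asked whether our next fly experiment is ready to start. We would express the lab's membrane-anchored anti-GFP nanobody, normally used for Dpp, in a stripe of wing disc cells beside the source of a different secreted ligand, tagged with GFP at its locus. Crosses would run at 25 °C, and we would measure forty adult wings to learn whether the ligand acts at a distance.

I notice that nothing here measures the interception itself. Its only support is success with another molecule carrying the same label. That doesn't guarantee binding in tissue, and if nothing gets intercepted, the outcome will be normal whatever the biology.

For us, an empty stripe would give ordinary wings, and I might dismiss a real long-range signal. This is only a suspicion for our ligand, but it happens in worms. A muscle Morphotrap that catches Wnt collects no visible EGL-17::YPET, for unknown reasons, so I can't predict which ligands will escape.

The plan therefore needs an imaging step first. I'll compare discs with and without the trap, looking for ligand accumulating on the stripe, and measure ligand in receiving cells at matched stages and distances from the source. If capture fails, I'll try expressing the receptor isoform that binds our ligand, watching for unwanted signalling. EGL-15(5A) in muscle does capture worm EGL-17, although it misplaces only about half the target cells. Whichever binder we use, I want to see both capture and depletion before measuring wings.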